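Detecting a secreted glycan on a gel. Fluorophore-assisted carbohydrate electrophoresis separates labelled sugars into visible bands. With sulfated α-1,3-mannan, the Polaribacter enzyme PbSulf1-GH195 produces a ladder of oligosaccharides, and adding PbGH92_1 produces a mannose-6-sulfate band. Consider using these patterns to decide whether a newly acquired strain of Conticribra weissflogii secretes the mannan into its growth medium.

Most people would first add the enzymes to filtered medium and load the digest. An empty lane would settle little, however. The enzymes can fail on this unpurified material and succeed after enrichment, an observation that has yet to be tested systematically. Its cause is also uncertain, with enzyme inhibition and scarcity of substrate both plausible.

The medium should therefore be enriched by anion exchange and desalted. For a qualitative gel, a broad 0.5–5 M NaCl fraction works, although it retains the sulfated glycans suspected of inhibiting. A narrow window both concentrates the mannan and removes other anionic glycans, which makes it the general default. Wash at 0.5–1.2 M and collect at 1.35–2.5 M, expecting to lose around one part in five.

Run heat-inactivated and unspiked controls beside sample and buffer given equal, near-threshold amounts of pure mannan. Compare the gains with the linear PAHBAH reducing-end assay, and run a dilution series on the gel to find the least mannan visible, allowing for enrichment and losses.

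Report an empty lane as "not detected", with that limit, only if the spike is recovered and sensitivity suffices. Otherwise treat it as inconclusive, enrich through the narrow window and repeat.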